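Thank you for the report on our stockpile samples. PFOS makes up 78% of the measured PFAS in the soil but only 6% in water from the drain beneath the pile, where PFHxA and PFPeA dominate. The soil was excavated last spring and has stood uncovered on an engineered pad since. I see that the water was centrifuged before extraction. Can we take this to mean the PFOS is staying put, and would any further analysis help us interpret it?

Much of the PFOS is probably staying in the pile for now, but it is moving slowly, and some is already reaching the drain. PFHxA and PFPeA wash out first, while PFOS is held on organic matter and at air-water interfaces. Its release can rise later and continue for years. Even 6% could exceed your discharge limit, so check the actual concentration.

Two things may make PFOS look less mobile than it is. Centrifuging removes particles and the PFOS they carry, and any drained sand in the pad has air-water interfaces of its own. Even 5 cm might hold back much of the first year's release, so check the pad drawings.

The most useful next analysis is a fresh drain sample taken after heavy rain. Collect two bottles, one for centrifuging and one for extraction whole, including solids and a bottle rinse. I would also request a batch leach of the soil, to show how much PFOS is available, and a total oxidisable precursor assay, since precursors may be generating PFHxA and PFPeA. If the soil leaches PFOS readily, test the drainage material, pore water included, and sump silt too.

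Sample monthly through the wet season and record flow, so you can calculate the mass leaving. Meanwhile, covering the pile is the simplest way to reduce it.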